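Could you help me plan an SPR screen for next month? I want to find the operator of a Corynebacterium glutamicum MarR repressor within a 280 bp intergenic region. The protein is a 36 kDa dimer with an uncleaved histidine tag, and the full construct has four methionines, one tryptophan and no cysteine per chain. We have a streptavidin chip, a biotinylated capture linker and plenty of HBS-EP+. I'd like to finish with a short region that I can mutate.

The standard protocol in your HBS-EP+ will suit this protein. Buffer choice needs more thought when a regulator contains cysteine, as the oxidized form can respond on every probe and reveal its sites only with a reductant such as DTT. Your construct has no cysteine anywhere, tag included, so go ahead with the buffer as supplied.

1. Cover the 280 bp with overlapping duplexes. Probes of about 40 bp that overlap by about 25 bp should leave a typical MarR site intact on at least one. Give each a single-stranded overhang complementary to your linker.
2. Immobilize the linker on the test and reference flow cells. In each cycle, capture one probe on the test cell alone and record how much DNA is captured.
3. Dilute the repressor in HBS-EP+ to 10, 100 and 1,000 nM. Specific sites can have a KD of a few hundred nanomolar, so you need the top concentration.
4. Inject over both cells for 60 seconds at 50 µL/min, then allow 60 seconds of dissociation. Strip the probe and remaining protein before the next capture.
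5. Subtract the reference signal and take a reading near the end of the protein injection.
6. Work out the maximum for one dimer per probe as Rmax = captured DNA response × (36 kDa/probe mass in kDa) × 0.78. Express each reading as %Rmax = 100 × response/Rmax, so that probes captured in different amounts can be compared.
7. Plot %Rmax against position for each concentration, and pick out the probes that rise above their neighbors.

Finally, align the positive probes and search their common sequence for an inverted repeat, which is typical of MarR operators. Use that shared stretch as the target for your mutations.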